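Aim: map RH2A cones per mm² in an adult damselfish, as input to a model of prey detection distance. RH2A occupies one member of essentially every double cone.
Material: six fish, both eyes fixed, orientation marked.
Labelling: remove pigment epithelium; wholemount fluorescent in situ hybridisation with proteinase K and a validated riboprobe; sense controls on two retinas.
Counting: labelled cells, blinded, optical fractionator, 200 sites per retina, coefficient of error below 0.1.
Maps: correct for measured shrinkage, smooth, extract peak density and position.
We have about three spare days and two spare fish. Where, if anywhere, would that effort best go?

With 200 sites per retina and a coefficient of error below 0.1, sampling precision is already adequate, and going from six fish to eight would improve the mean only modestly. Orientation, shrinkage and observer bias are covered. What remains is whether labelled cells equal the RH2A cones actually present.

The validated probe and sense controls address false positives, but neither reveals cones that failed to label. In an adult wholemount, access for proteinase K and probe can vary with tissue thickness, cell packing and residual pigment epithelium. Too little digestion leaves cells unlabelled, while too much damages the photoreceptor layer.

Would such losses merely add noise? The thickest, most tightly packed region is likely to be the density peak itself. Undercounting there could flatten or displace the peak consistently in all six fish, while leaving the coefficient of error looking excellent. That risk bears directly on the two values the prey detection model needs.

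Is there an independent count? Because essentially every double cone has one RH2A member, double cone density is the density you want. Double cones can be recognised by shape under transmitted light, without a probe. Each pair should therefore contain one labelled cell, and intact pairs without one expose labelling failure.

Should the spare fish supply that comparison? Their untreated retinas would show the mosaic well, but differences between animals would blur a modest shortfall. Comparing the two eyes of each fish largely avoids this, and does not rely on cone outlines surviving digestion.

I would spend the three days on those two fish, before processing the main set. Hybridise one retina from each, and meanwhile count double cones in its unhybridised partner, then compare shrinkage-corrected densities in matched peak and peripheral regions. If they agree within sampling error, proceed as planned. If labelled counts fall short, especially at the peak, build the six-fish maps from morphological double cone counts, scoring one RH2A cone per pair.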